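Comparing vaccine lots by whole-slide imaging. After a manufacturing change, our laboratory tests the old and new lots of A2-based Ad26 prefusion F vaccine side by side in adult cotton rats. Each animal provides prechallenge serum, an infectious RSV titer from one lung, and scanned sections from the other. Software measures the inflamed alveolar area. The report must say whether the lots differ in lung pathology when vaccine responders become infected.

1. Titrate each lot in two- to threefold steps around 2×10⁵ to 6×10⁵ particles. Look for antibodies in about three of four animals, because this narrowly tested range may shift between lots.

2. Put most animals at that dose, since stronger vaccination protects across subgroups. Retain protective-dose groups too, as pathology need not involve culturable virus.

3. Divide the required count of infected responders by their pilot frequency, and add spares. Expect half or more of the animals not to qualify.

4. Give 10⁵ pfu of RSV B Wash 18537 at week seven, and harvest five days afterward. The mismatch lets virus replicate in weak responders. A2 almost never does, even at tenfold the inoculum, which tends to add inflammation that the software will count.

5. Verify that formalin-inactivated vaccine gives significantly more alveolitis than mock vaccination and prior infection, showing that imaging detects enhancement.

6. Compare infected responders, protected responders, and infected nonresponders separately with each control and between lots, because averages can hide differences. Either binding or neutralizing antibodies define a responder.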